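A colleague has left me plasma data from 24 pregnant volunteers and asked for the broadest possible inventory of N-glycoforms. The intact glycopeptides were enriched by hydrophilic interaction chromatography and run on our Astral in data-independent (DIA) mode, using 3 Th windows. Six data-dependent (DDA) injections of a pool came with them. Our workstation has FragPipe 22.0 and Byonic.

Normally I would build a DDA library, but the default glyco-N-DIA export keeps only glycans that have UniMod identifiers. I could forfeit nearly half my identifications, and more injections or candidate glycans would meet the same filter. So I will give Byonic the DIA spectra themselves, with MS1-derived precursors, two per scan, tolerances of 10 ppm for precursors and 20 ppm for fragments, and a 1% false discovery rate. DIA-Umpire would probably reach a quarter of that depth, and MSFragger in DDA mode almost nothing. Peptide-level confidence does not establish the glycan, so I will inspect key spectra.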